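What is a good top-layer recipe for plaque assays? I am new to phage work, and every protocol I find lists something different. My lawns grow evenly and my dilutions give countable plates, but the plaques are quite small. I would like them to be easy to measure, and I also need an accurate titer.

The common first attempt is to copy a 0.5–0.75% recipe, then switch to agarose when the plaques disappoint. Those concentrations can undercount by a factor of several. Dilute agarose, meanwhile, can lose plaques and shrink their diameter by half or more relative to the same percentage of agar. Begin with regular agar at 0.3%. No recipe is proven for every phage, so bracket it with 0.2% and 0.5%, using the same dilution tubes. Once counts stop climbing as the gel softens, keep an overlay in that range that sets properly.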